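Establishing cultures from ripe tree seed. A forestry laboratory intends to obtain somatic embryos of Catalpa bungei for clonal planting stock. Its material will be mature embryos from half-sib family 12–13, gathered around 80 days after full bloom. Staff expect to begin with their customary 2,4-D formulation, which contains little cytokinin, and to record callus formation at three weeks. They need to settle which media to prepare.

The first medium decides whether anything survives to be propagated. The customary formulation leaves this material with brown callus alone, and that callus is lost during extended culture. By contrast, 1.5–2.0 mg/L benzyladenine (BA) with a little NAA induces green callus in somewhat over half of explants, probably because cytokinin predominates. The lower dose causes less browning.

Three media are used in succession. Induction takes place on MS with 1.5 mg/L BA and 0.2 mg/L NAA at 25°C. A 16-hour photoperiod is a sensible choice, although the optimum is uncertain. Callus is classified by color after 20 days, because a pooled figure credits dying tissue.

Compact green callus next passes to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under lights. Finally, the resulting yellow-green tissue returns to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where about one piece in seven becomes embryogenic within six weeks or so. The laboratory should prepare these three media and plate several hundred explants.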